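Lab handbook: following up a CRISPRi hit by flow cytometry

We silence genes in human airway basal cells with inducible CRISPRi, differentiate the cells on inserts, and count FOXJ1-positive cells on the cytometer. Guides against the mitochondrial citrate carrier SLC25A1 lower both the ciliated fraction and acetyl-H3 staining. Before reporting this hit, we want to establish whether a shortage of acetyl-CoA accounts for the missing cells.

1. Express SLC13A5, because basal cells barely make this citrate importer.
2. Culture with and without citrate, confirming that intracellular citrate rises. Expect partial recovery of ciliated cells, and only with citrate.
3. Keep ACSS2 plus acetate as a separate test. ACSS2 raises total acetyl-CoA, yet the combination will probably deepen the ciliation defect. The routes may feed different pools, or overexpression may be harmful, so vary enzyme and acetate independently with both control and SLC25A1 guides.
4. Score rescue by ciliated fraction, because total acetyl-CoA can rise while differentiation falls.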